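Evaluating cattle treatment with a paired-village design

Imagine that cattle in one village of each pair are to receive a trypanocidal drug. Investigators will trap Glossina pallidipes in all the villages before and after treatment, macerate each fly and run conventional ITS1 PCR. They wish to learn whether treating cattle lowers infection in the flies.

A PCR band shows parasite DNA, whether the parasite was established or merely swallowed. Treatment changes what flies swallow, so whole-fly results could partly reflect cleaner meals. As a laboratory rule of thumb, abdomens stay positive for up to eight days after an infected feed, and heads for about one. Heads should therefore be less affected. In every village and round, detach the head and proboscis with a new blade, extract them together and store the abdomen. Compare treated and untreated villages on the change in trypanosome DNA detection.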